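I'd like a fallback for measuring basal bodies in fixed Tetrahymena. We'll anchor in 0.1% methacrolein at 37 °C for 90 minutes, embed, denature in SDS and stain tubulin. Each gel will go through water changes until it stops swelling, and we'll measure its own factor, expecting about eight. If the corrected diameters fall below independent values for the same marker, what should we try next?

Incomplete gel swelling wouldn't explain it, since you'll use each gel's measured factor.

What stands out is a lengthy reaction whose duration is assumed to be harmless. Driving a step beyond sufficiency often gives competing processes their chance. Analysts who form gallium fluoride in a furnace to measure fluorine find that extra heat lowers recovery from calcium-rich samples, probably because calcium starts capturing the fluorine.

Your equivalent of heat may be anchoring time. If it leaves basal bodies resistant to swelling, the gel factor will overstate their expansion, and they will seem too small.

For centrioles in cultured cells, your concentration and temperature have a narrow optimum at 7–10 minutes. Expect about 15% less diameter there at 20 minutes and a third less at three hours, probably owing to overfixation. That timing isn't established for ciliates, so test it. Split one fixed batch among 3, 7, 10, 20 and 90 minutes, ending each with prompt PBS washes. Measure about 20 end-on basal bodies per condition. Keep the time whose local expansion agrees with the gel, and adjust denaturation only if none does.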